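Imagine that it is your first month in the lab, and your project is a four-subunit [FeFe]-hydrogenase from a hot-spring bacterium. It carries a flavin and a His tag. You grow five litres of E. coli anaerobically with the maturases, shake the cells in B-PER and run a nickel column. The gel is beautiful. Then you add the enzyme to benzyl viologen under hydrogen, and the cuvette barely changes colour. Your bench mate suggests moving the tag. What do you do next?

Break the next batch of cells by sonication, with dithiothreitol and flavin mononucleotide in the buffer. Do that before you clone anything. A detergent preparation can be tens of times less active and still give you that beautiful gel, because nickel binds the tag whether or not the enzyme works.

You will object that sonication lets in oxygen. So bubble nitrogen through all your buffers until they are saturated, and flush your pellet, suspension and extract with argon. That can be enough, even with no glovebox.

Take your cells up in 50 mL. You want 50 mM Tris-HCl at pH 7.5, 150 mM sodium chloride, 25 mM imidazole, 1 mM dithiothreitol and 2 mM flavin mononucleotide, plus lysozyme and DNase I. Set about 20% amplitude, five seconds on and five off, and allow forty minutes on the clock. Keep the tip under the liquid, argon above it and ice water around it, staying below 10 °C. Probes differ, so stop when no more protein comes out.

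Next, seal your tubes and spin at 20,000 × g for twenty minutes at 4 °C. Go straight onto nickel equilibrated in that buffer, leaving out the flavin.

Now find the activity per milligram, both before and after the column. Watch benzyl viologen at 578 nanometres and 37 °C in hydrogen-saturated buffer, trying about 20 micrograms of purified enzyme. Your control gets nitrogen. Then confirm that it makes hydrogen from reduced methyl viologen. Natural partners need their own assay.

Should you add dithionite? Some hydrogenases reportedly die faster without a fresh supply, so check your resin's tolerance and try both ways.

Finally, this preference for sonication rests on a single enzyme, and we cannot say whether detergent, oxidation or cofactor loss does the harm. That is why you take the buffer too. If you ever need chemical lysis, split a pellet and compare the methods with the same additives first.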